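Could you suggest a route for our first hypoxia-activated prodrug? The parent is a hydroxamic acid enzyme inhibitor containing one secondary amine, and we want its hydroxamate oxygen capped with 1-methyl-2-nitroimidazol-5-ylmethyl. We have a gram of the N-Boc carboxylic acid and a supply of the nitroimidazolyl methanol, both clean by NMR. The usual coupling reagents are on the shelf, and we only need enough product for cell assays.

Plan to install the cap after building the hydroxamic acid. The customary alkoxyamine coupling is a poor choice because the hydroxylamine bearing this cap decomposes.

1. Activate your acid with carbonyldiimidazole in THF, then add hydroxylamine hydrochloride.
2. Separately, make the alcohol's chloride, avoiding all contact with this alkylator.
3. Pilot the alkylation by giving the hydroxamic acid 20 minutes with NaH in dry DMF at −5 °C, then 18 hours with the chloride at room temperature. Stay small and never heat, since runaway is possible. Roughly 70–85% O-alkylation is a reasonable expectation.
4. Remove Boc with trifluoroacetic acid and triisopropylsilane.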